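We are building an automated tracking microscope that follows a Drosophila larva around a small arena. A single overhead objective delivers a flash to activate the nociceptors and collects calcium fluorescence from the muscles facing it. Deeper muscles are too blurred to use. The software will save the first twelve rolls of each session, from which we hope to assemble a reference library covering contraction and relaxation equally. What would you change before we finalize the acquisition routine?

Make the software stop on a quota for each visible phase. Your flash arrives on the viewing side, and larvae roll toward nociceptive stimulation, so expect only about two of twelve rolls to show relaxation. The rest will show muscles contracting into the C-bend, whichever way the animal spins. Six relaxing views will take around thirty-six rolls. Also consider larvae with light-activated Goro command neurons, as this downstream trigger can provide both views. These estimates rest on limited evidence from a different rig, so classify a pilot batch before fixing session length.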